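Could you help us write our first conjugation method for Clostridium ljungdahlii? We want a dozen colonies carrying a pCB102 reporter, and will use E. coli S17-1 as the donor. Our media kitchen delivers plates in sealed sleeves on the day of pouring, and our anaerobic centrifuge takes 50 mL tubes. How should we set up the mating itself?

Think first about what will hold the partners still. An exchange between touching cells takes time, and standing liquid probably allows them to float apart. Plates sealed on pouring day retain nearly all their water, so they will absorb your suspension poorly. Used as delivered, they could leave you well short of a dozen colonies.

With this organism, drier matings are more productive. Order rich, antibiotic-free 1.5% agar early, take off the sleeves, and invert the plates at 37 °C for a day or two before making them anaerobic. Spin down 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor, since successes number only a couple per million recipients. Wash the donor in anaerobic medium, combine the pellets in about 100 µL, and spread. Incubate anaerobically for 12–20 hours with no wrapping, so that the mixture dries right down.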